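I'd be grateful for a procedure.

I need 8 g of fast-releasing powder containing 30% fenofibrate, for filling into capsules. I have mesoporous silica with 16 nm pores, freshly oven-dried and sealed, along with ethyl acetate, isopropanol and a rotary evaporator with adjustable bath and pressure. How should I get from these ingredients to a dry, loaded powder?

Damp silica is a common concern, but yours is dried and sealed.

The open choice is how to concentrate a solution around a carrier that needs time to absorb its contents. Adsorption is then probably racing crystallization, and a cooler liquid, which saturates earlier, gives the crystals a head start.

If you fall back on the habitual 40 °C under vacuum, expect some crystalline fenofibrate and distinctly slower release from your capsules, with either solvent.

So evaporate at the atmospheric boiling point, which matters more here than solvent choice. Dissolve 2.4 g of drug in 100 mL of ethyl acetate, since isopropanol leaves more crystals, and add 5.6 g of silica. Rotate at about 50 rpm, vented, and boil at 77 °C until no liquid shows, allowing up to half an hour. Save the vacuum for the end: 30 minutes below 10 mbar, followed by a residual solvent check. If release disappoints, confirm that the liquid actually reached 77 °C before you lower the loading.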